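An unmatched stretch at the end of a DNA sequence can vanish inside FALCON-Phase without warning. The program separates a genome's two parental copies, but retains only the span of each alternative sequence that aligns to the main assembly. Real differences are lost, and genes can seem absent.

The general problem is that a rule for keeping material is also a rule for rejecting it. If the target tends to fail that rule, the output contains too little of it.

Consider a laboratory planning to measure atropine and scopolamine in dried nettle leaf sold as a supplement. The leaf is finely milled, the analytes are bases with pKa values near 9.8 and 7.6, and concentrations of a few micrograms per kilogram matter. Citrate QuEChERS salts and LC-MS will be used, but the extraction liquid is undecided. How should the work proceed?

The conventional choice, water plus acetonitrile, imposes its own rule: only what enters the acetonitrile layer is retained. Dissolving in that layer is the counterpart of aligning, and the aqueous layer is the trimmed end. Near pH 5, both bases are almost wholly ionised and may fail to qualify, making contaminated leaf appear clean.

In spiked dried tea, added water gives markedly smaller peaks, probably through this partitioning. Nettle is similar enough to warrant suspicion, though the size of any loss must be measured. Begin with 2.5 g of powder in 20 mL of acetonitrile alone, shake for 30 minutes, add about 1.6 g of salts and centrifuge. Alongside it, extract hydrated portions with the same acetonitrile volume. Spike both sets equally beforehand, compare uncorrected peak areas, and include water only if it proves beneficial.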